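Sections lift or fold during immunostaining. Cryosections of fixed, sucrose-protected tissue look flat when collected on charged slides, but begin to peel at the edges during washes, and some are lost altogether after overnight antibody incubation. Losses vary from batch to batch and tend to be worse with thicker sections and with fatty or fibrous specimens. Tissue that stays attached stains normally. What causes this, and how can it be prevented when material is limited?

The likeliest cause is too little drying before staining. Fixed tissue adheres less well than fresh tissue, and thick, fatty or fibrous sections pull free as they rehydrate. Dry sections for one to two hours under a fan, or for 30 to 60 minutes at 37 °C. Let frozen slides warm in their closed box, then dry them again.

Next, suspect the slides, whose adhesion declines with age and humidity. If losses track with a particular box, replace it. For difficult specimens, use Superfrost Plus Gold or chrome alum gelatin slides, and cut at 10 to 14 µm. Blotting off excess sucrose and allowing 30 minutes in OCT before freezing also helps.

Rough handling then removes weakly attached sections. Wash in a jar without shaking, keep Triton near 0.1%, and incubate flat in a humid chamber. If the antigens tolerate it, postfix dried sections in 4% paraformaldehyde for 10 minutes. Any heat retrieval is safer at 70 to 80 °C for longer than at boiling.

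To separate these causes, run spare tissue through a mock overnight stain, comparing old and new slides with short and long drying. Meanwhile, mount only one or two precious sections per slide. If losses continue, stain 30 to 40 µm sections free floating and mount them afterward, provided the tissue holds together.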